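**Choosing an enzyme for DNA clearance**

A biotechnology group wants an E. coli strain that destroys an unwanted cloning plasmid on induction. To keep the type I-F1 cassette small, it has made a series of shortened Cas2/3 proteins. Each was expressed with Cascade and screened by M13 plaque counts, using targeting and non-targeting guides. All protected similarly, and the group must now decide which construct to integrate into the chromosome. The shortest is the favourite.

The choice should wait, because this screen may pass a construct with no nuclease activity at all. Type I-F1 Cascade can block M13 without Cas2/3. If a strain lacking the enzyme proves equally resistant, the plaque counts cannot establish even residual function.

Rank the candidates by transformation instead. Prepare a multicopy plasmid containing the PAM and a complete, matching protospacer, together with a non-target counterpart. Introduce each separately into the candidates, the full-length strain and a Cascade-only strain. Spread serial dilutions on inducing medium that selects for all plasmids. For each of at least three independent experiments, calculate:

Interference = (non-target colonies per µg) / (target colonies per µg)

The decision rests on the Cascade-only value. Binding produces substantial interference of its own, so a truncation that merely reaches this value has shown no activity, however impressive its ratio appears. Provided that the full-length strain exceeds this baseline by clearly more than replicate variation, shortlist the smallest constructs that approach full-length performance. Since missing colonies do not prove that DNA was destroyed, demonstrate degradation with purified components before integrating one.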